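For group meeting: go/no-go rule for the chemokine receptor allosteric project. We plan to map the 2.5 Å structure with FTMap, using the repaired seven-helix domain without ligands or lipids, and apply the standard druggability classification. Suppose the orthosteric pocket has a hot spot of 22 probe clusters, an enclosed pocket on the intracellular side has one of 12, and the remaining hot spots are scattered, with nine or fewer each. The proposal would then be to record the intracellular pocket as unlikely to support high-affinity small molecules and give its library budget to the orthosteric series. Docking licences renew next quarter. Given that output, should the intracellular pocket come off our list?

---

The decision concerns whether this pocket can bind a potent ligand, while the output counts how many probe clusters gathered there. The usual classification wants about 16 for a druggable site, so 12 falls short. I need that threshold, developed on soluble proteins, to carry over to this receptor.

A resolution of 2.5 Å is adequate, and repair should have dealt with missing side chains. A collapsed pocket is possible in principle, but this one is enclosed and attracts probes. The larger issue is that FTMap keeps only a limited number of low-energy clusters per probe, so sites compete for a fixed total. Here a large orthosteric cavity takes 22, and stripping the lipids exposes a hydrophobic belt that can draw off more. The scattered hot spots may each be small, yet together they could absorb a considerable share. A count of 12 could therefore understate the intracellular site, and ranking second under those conditions is rather encouraging.

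Pharmacology points the same way. Chemokine receptors have a recurring intracellular antagonist pocket, occupied by vercirnon in CCR9 and navarixin in CXCR2, and it supports nanomolar binding. It lies near the junction of helix 7 and helix 8, so a model trimmed strictly to seven helices could also lack part of the binding surface. None of this proves that our receptor is equally tractable, but it makes a negative call from this score unsafe.

I would keep the intracellular pocket and its library budget, and I am fairly confident that this output cannot justify dropping it. Before the licences renew, I would remap with helix 8 present and the orthosteric and lipid-facing surfaces masked. Since masking itself inflates counts, I would judge the result against identically treated CCR2 or CCR9 structures with known intracellular ligands, and reconsider only if ours looks clearly poorer.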